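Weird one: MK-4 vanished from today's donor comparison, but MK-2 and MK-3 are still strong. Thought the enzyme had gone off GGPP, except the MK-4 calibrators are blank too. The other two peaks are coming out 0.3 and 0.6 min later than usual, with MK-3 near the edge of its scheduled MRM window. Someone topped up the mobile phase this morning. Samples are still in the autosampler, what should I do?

MK-4 has almost certainly drifted out of its scheduled MRM window. The top-up probably left the mobile phase slightly weaker, and the delay grows with chain length, so expect MK-4 roughly a minute late.

Pause the queue and keep the samples cool and dark. Inject a high MK-4 calibrator with scheduling off and a longer high-organic hold. If it appears late, make fresh mobile phase, purge, equilibrate and confirm the retention times. If they stay late, check for leaks or low flow. If MK-4 is still absent, check its transition and try a fresh standard.

Then widen the windows and reinject the calibrators and all samples, since MK-3 may have been clipped too. Reprocessing can't recover a peak that wasn't recorded, but you shouldn't need to repeat the reactions.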